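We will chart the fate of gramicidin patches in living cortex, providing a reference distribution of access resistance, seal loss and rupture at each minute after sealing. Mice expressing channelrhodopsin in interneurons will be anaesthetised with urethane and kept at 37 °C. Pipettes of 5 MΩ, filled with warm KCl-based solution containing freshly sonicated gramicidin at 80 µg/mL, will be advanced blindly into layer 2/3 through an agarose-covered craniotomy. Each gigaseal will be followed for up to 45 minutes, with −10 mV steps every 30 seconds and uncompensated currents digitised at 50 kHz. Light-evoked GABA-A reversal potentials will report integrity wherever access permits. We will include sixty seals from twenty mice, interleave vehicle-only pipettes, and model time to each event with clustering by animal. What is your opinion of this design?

The first thing to weigh is gramicidin at the pipette tip. A blind approach needs positive pressure, so some will be expelled into the tissue and may hinder sealing. Filling the tip with drug-free solution is the familiar remedy, but that plug could be blown out during the descent, adding a variable delay to the very time course you want. Your clock starts at the gigaseal, so poor sealing mainly costs attempts, and the distribution still describes the seals this method produces. Expelled potassium could depolarise nearby cells, but that exposure is part of the method and is shared by the vehicle pipettes.

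A more serious possibility is mistaking rupture for good perforation, since both lower access resistance. Your solution helps here. Gramicidin pores exclude chloride, whereas a tear admits it from the pipette and should drive the GABA-A reversal towards zero. This test is unavailable when access is very poor, but a substantial rupture itself provides the access needed to run it. Steps every 30 seconds help separate abrupt falls from gradual ones, and vehicle pipettes show how often membranes open without gramicidin.

Uncompensated pipette capacitance will contaminate the start of each transient. However, with roughly 50 MΩ of access and tens of picofarads of cell capacitance, the cellular component lasts on the order of milliseconds, so 50 kHz sampling should let you separate the two offline. Estimates will be coarser early on, when access is very high. Series resistance also biases reversal potentials, but you measure it throughout, and the shift on rupture should be tens of millivolts.

Finally, brain pulsation will end some recordings early. That would bias a study of successful patches alone, but you follow every seal and count loss as an outcome.

I would go ahead as planned. I am fairly confident that none of these risks undermines the reference distribution for this preparation, although its last minutes will rest on fewer surviving seals and be less precise.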